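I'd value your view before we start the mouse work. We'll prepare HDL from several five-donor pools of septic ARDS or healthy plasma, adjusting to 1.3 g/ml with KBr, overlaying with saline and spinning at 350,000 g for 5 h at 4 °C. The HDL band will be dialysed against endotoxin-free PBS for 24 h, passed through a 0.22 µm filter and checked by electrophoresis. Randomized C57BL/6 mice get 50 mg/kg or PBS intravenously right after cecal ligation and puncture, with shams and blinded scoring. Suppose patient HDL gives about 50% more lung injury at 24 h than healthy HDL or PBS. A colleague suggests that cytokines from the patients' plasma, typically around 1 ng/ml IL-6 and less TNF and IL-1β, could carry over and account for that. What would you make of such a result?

In a KBr spin, HDL floats because of its lipid, while free proteins, cytokines included, are denser than 1.3 g/ml and mostly stay below. I wouldn't count on dialysis or the filter to remove cytokines, so flotation is the step that does the work.

How much could get through, then? A 25 g mouse receives 1.25 mg of HDL. Taking that as protein, it represents roughly 1–3 ml of patient plasma, allowing for low HDL in sepsis. Even if all the accompanying IL-6 came along, that would be only a few nanograms. At a more plausible carryover of a few percent, it is roughly 0.1 ng or less, with still less TNF and IL-1β.

Could that add 50% to the injury? After cecal ligation and puncture, mice sustain their own IL-6 at nanograms to tens of nanograms per millilitre for hours. Your contaminant would be a tiny, single bolus, largely cleared within about an hour, and injuring lungs with injected cytokines generally takes microgram amounts. It falls short by orders of magnitude.

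So cytokine carryover isn't a credible explanation. With the effect seen across independent pools, and against both healthy HDL and PBS, I'd conclude that HDL from septic ARDS patients worsens lung injury in this model. I'd go ahead as planned.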